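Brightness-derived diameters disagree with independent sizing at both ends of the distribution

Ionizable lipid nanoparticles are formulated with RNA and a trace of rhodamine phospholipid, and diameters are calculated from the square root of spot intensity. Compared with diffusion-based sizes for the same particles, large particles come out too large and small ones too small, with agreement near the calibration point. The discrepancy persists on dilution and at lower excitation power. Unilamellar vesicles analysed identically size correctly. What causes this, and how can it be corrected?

The likeliest cause is that the square root assumes the dye sits on a surface. That holds for unilamellar vesicles, whose lipid content scales with diameter squared. Ionizable lipid nanoparticles have lipid-filled interiors, and premixed rhodamine-PE tends to distribute throughout, so intensity scales with diameter cubed. This is probably because the dye is anionic and, like the RNA, is captured by the cationic lipid during acidic mixing. Taking the square root then makes a particle twice the calibration diameter read 41% too large, and one half that diameter read 29% too small. Your controls already argue against overlapping spots, saturation and a general instrument error.

To check, plot log background-subtracted intensity against log diffusion diameter for individual particles. Vesicles should give a slope near 2, and volume-labelled particles a slope near 3. Use long tracks and a fit that allows for error on both axes, because noisy diffusion sizes flatten an ordinary regression. Exclude sizes near the detection limit, where only unusually bright particles are seen.

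If the slope is near 3, calculate d = d₀ × (I/I₀)^(1/3), where d₀ and I₀ come from well-tracked LNPs in the middle of the distribution. Vesicles are unsuitable as this reference because they hold a different amount of dye at a given size. An intermediate slope is also possible, since the dye may partition differently in your formulation and aqueous blebs add size with little lipid. In that case, replace 3 with the measured slope. Validate on particles left out of the fit, and recalibrate whenever the formulation changes. To keep the square root, switch to a labelled PEG-lipid, which stays at the surface, and confirm a slope near 2.

If a residual error remains mainly at the small end, allow for the PEG and hydration layer, which adds a few nanometres to the hydrodynamic diameter without adding rhodamine. If no single exponent fits, check for mixed structures by cryo-TEM, and use diffusion for sizing while reporting intensity as relative lipid content.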